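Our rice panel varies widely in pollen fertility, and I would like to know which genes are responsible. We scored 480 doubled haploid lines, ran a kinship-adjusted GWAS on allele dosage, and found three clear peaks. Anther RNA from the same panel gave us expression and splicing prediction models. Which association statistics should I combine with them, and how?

Use the additive statistics you already have. Recessive statistics are worth passing to S-PrediXcan and colocalization when unaffected heterozygotes weaken a dosage test, as can happen with fertility in livestock. Doubled haploids have no heterozygotes, so additive and recessive codings compare exactly the same plants and give identical P values.

Align the alleles and run S-PrediXcan on your unthresholded results, applying Bonferroni correction to genes and intron clusters separately. Then run coloc.abf around the three peaks and keep the significant genes with PP.H4 above 0.8.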